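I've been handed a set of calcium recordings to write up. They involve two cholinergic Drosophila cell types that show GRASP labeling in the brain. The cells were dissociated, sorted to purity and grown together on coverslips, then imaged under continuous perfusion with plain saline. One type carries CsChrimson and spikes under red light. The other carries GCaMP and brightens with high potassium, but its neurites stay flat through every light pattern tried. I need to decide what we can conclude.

My first question is whether anything could be holding these targets down. In a living fly, inhibitory neurons can conceal a real connection, and I would reimage the dendrites after 15 minutes in picrotoxin and CGP54626 before interpreting silence. These coverslips, however, hold only two purified cholinergic populations in flowing saline. There is no GABAergic or glutamatergic circuit to block, so I'll analyze the recordings as they are.

I'll calculate ΔF/F against the mean from 10 s to 0.2 s before each train. Then I'll integrate from light onset through 1 s after it ends, relative to the last second of baseline. I'll average by independent culture, because cells sharing a dish aren't separate replicates, and plot those values with their uncertainty.

The spiking shows that stimulation worked, and the potassium response shows that the targets can report calcium. My conclusion will be that we detected no transmission in this culture. I won't extend that to the animal, since dissociation destroys the original contacts and they may never have formed again.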